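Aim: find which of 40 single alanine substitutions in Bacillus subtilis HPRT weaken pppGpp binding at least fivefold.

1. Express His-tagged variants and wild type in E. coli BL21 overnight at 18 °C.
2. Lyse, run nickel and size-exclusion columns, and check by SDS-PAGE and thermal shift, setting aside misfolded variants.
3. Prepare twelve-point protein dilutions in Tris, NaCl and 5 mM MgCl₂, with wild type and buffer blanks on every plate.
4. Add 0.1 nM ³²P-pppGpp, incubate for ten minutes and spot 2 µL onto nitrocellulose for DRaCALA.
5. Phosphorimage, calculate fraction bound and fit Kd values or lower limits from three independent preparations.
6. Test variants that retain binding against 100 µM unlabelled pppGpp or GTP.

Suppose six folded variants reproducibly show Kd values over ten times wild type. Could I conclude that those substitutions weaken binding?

DRaCALA measures how much radioactivity stays with protein at the centre of a spot while free ligand spreads outward. A higher fitted Kd could therefore reflect weaker binding, less functional protein than you think, or a failure to retain the complex on the membrane.

Loss of functional protein is the most natural alternative, but you have addressed it with size exclusion, SDS-PAGE and thermal shift. A concentration error or inactive fraction would need to hide roughly ninety percent of the binding sites in three independent preparations to produce a tenfold shift. That is unlikely for clean, folded protein. A single alanine is also unlikely to abolish adsorption of a whole protein to nitrocellulose. Faster dissociation during spotting could exaggerate a shift, but there is no wash step, and faster release would itself usually accompany weaker binding.

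Contaminating E. coli proteins could bind pppGpp, although two columns should leave little of them, and their signal would tend to conceal a defect. Degraded tracer or unsuitable magnesium conditions would also affect the wild type on the same plate. At 0.1 nM, the tracer should be far below the Kd, so ligand depletion is not a concern. Competition cannot tell you much about variants with little signal, and it is reasonable to reserve it for those that still bind.

Some substitutions might act by changing subunit association or the position of a loop rather than by removing a ligand contact. That would still be weakened binding. It would matter only if you claimed that each residue touches pppGpp directly.

Yes, I would conclude that those six substitutions weaken pppGpp binding under your assay conditions, and I would go ahead as planned, reporting lower limits where curves do not saturate, as you intend. I am quite confident, because a reproducible shift beyond tenfold comfortably exceeds your fivefold threshold, and the remaining risks are unlikely to create an effect that large.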